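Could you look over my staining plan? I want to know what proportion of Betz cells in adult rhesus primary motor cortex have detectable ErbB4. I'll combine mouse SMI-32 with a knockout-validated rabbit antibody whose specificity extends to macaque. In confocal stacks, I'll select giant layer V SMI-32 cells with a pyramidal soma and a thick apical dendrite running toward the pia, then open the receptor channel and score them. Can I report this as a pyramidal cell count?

Yes, you can. SMI-32 overlap becomes misleading when a few ambiguous profiles are called pyramidal on the stain alone. In rhesus areas 46 and 24, for instance, the antibody also picks up dendrites of some large multipolar ErbB4 cells. Your cells enter the sample by their giant pyramidal somata, apical dendrites and layer V position. Those features identify Betz cells, so a second identity marker is unnecessary.

Sample sections at regular intervals through the motor cortex, and mark eligible cells with the receptor channel hidden, as you propose. Keep acquisition settings constant. Use single stains to check bleed-through and a section without primary antibodies to assess background, including the lipofuscin common in large adult neurons.

Fix your positivity threshold before scoring. Read individual optical planes so that signal in a neighboring process isn't credited to the Betz cell, and count each soma once. For each animal, divide the positive Betz cells by all Betz cells examined, and report that as the proportion of this pyramidal population with detectable ErbB4.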